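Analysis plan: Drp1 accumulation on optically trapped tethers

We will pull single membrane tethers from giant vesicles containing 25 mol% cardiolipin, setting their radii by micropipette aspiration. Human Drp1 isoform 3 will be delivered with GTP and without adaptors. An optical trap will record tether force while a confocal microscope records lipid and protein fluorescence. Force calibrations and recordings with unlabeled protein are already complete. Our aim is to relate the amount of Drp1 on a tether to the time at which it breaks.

Protein fluorescence will be interpreted only after the probe has passed activity and binding tests on its own. Tether rupture by a mixture is insufficient evidence, since unlabeled molecules can cut while a defective probe leaves their scaffolds dim.

Candidates will be N-terminal and C-terminal monomeric EGFP fusions and a BODIPY-FL iodoacetamide conjugate, all screened for solubility and aggregation. Either fusion can lose over half its activity, and laboratories disagree on the preferable end. The conjugate can keep stimulated activity but may aggregate, and its severing ability is unproven. We will omit routine Alexa 488 maleimide labeling (tenfold excess, one hour, room temperature), which essentially removes lipid stimulation. Experience elsewhere is inconsistent, so anyone following this plan must check their own preparations.

Activity will be measured by malachite green for each probe alone and for wild type. Reactions at 37 °C will contain 1 µM protein, 1 mM GTP, 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with or without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). We will report both absolute rates and divide the liposome rate by the basal rate. A value near one will disqualify the probe.

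Binding will be assessed by exposing tethers to the probe alone for ten minutes and washing with buffer. Only probes that remain bound will advance.

Recordings will use the same buffer with 1 mM GTP at 25 °C. If the C-terminal fusion qualifies, we will combine it at 0.5 µM with 0.5 µM unlabeled Drp1, a workable ratio that is not known to be optimal.

The fraction of tethers cut will be scored from lipid fluorescence and compared with unlabeled recordings at matched radii. Any shortfall will first prompt a template check, because fission requires about 20 mol% cardiolipin, declines above a 200 nm radius, and fails above 250 nm. If the template is sound, we will lower the probe fraction.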